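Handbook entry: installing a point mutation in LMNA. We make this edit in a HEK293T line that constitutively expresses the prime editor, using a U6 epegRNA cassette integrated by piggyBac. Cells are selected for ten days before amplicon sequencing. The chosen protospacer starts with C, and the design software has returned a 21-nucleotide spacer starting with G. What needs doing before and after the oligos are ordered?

Both editor and guide are made continuously inside these cells. An added 5′ G becomes a concern when prime editor arrives as a brief dose of ribonucleoprotein in virus-like particles, where guide is scarce and cannot be replenished. That calls for a 20-nucleotide spacer. With sustained expression the extra base is often tolerated, so follow the standard procedure.

1. Confirm that the last 20 spacer bases match the sequence immediately upstream of the PAM, because a variant in our line could impair targeting.
2. Order the 21-nucleotide design as returned. Its G helps U6 start transcription.
3. Include nearby silent substitutions in the template where possible, since they can help the edit escape mismatch repair.
4. Sequence the finished cassette to catch cloning errors, then integrate and select as usual.
5. Sequence replicate cultures alongside untreated cells, which reveal background errors. Report correctly edited reads without indels as a fraction of all aligned reads, so that damaged alleles do not count as successes.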